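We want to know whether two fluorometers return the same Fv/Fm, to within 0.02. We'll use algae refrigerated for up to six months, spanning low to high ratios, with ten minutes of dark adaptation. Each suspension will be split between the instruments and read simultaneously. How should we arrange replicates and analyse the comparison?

Drift between readings would be the usual worry, but simultaneous measurement removes it. More interesting is your use of an indicator that can outlast the function it suggests, much as a designed protein can be well folded yet fail to bind its target. Long-stored algae can show Fv/Fm near 0.5 without measurable electron transport, so calling them active requires a rapid light curve.

That error needs a conclusion about photosynthesis, however, and yours concerns the ratio itself. Idle or active, the same cells go into both instruments.

Go ahead with an ordinary paired design. Start with about twenty suspensions across the range, plot each difference against its pair's mean, and see whether the limits of agreement fall within ±0.02.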